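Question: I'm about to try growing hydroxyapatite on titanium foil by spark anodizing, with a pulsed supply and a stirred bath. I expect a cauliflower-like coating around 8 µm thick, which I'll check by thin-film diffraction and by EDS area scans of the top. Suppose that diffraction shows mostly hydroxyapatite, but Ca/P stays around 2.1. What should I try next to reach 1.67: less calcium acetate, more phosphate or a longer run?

Best answer: All three options assume that a reading from a lumpy exterior represents the layer below. A shallow probe gives heavy weight to whatever sits on top, and bumps can obstruct some of its signals more than others. Tuning a process against such a reading risks making the product wrong so that the number looks right.

Your florets might be shielding phosphorus X-rays, or might carry a calcium-rich crust. Neither has been established, but if the reading is high, driving it down to 1.67 could cost you the apatite that you already had.

I would change the measurement first. This kind of coating can read about 0.5 higher from the top than in cross-section, enough to cover your whole discrepancy, and the sparse evidence puts sections closer to diffraction. Stand a cut piece on edge in conductive resin, grind, and finish with diamond and colloidal silica. At 12 kV and 5,000–10,000×, run at least three separate lines from metal to resin. Find the surface where calcium and phosphorus both fall away, and divide their mean atomic percentages over the 2 µm just inside it. If the ratio is still high, look for carbonate by infrared spectroscopy before altering the bath, since carbonated apatite can exceed 1.67.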